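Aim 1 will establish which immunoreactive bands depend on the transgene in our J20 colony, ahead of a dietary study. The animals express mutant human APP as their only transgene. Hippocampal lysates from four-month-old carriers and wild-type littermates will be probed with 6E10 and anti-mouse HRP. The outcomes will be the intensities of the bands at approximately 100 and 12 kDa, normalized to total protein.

The choice of controls depends on whether anything besides the APP transgene could distinguish carriers from littermates at these positions. Extra controls are warranted when mice also express human tau, because hippocampus from the tau-only PS19 line yields a band near 55 kDa that could be miscounted as an Aβ oligomer. That band probably reflects 6E10 binding to tau, although detection of mouse IgG heavy chain has not been excluded.

Neither explanation touches this design. J20 mice have no human tau, and heavy chain migrates well away from both outcome bands. Wild-type littermates are therefore an adequate control.

We will load equal protein, place both genotypes on every membrane and use exposures within the linear range. Each band will be measured separately, corrected for local background and normalized to total protein, with the mouse as the unit of analysis. Bands at 100 and 12 kDa that are present in carriers and absent from littermates will be assigned to the APP transgene, and the analysis will proceed without a tau-only group.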